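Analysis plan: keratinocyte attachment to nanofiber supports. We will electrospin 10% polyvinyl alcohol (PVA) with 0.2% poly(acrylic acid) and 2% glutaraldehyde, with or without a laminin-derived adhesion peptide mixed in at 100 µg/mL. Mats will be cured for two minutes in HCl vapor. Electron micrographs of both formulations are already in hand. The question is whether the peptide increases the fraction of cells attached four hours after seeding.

Only mats whose first liquid after curing is 1 M NaOH (corrosive), for 12 hours at room temperature, will enter the primary comparison. Curing stabilizes the fibers without securing the peptide, so rinsing first in water or medium would leach it and make an active peptide appear useless. No separate coupling is needed. Peptide-free controls will receive identical alkali treatment, and all mats will then be washed with medium until its pH stays unchanged. We will compare attached fractions after shaking at 50 rpm for 10 minutes, because cells stick weakly even to plain PVA.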